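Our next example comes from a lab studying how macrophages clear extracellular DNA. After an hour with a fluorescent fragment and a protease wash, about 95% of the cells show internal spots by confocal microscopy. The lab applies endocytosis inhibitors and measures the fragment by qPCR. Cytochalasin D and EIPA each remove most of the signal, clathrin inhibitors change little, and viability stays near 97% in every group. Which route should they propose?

Notice that nearly every cell takes up the DNA. That tells you how much a few damaged cells can matter.

When only about one cell in a hundred is competent, inhibitor experiments can mislead badly. The drug can block only that one cell, while membrane damage can admit DNA into the other ninety-nine. As a rough, untested model, leakage adds kd/f to the treated-to-control ratio. Here d is the newly leaky fraction, f is the competent fraction, and k is the DNA in a leaky cell relative to a competent one. Dividing by a tiny f is what causes the trouble.

Our f is 0.95. Even if all the nonviable cells were newly leaky and carried a normal load, they would add about 0.03. There is no large pool of empty cells to swamp the measurement, so we can read these decreases in the ordinary way, with no sorting or special leakage calibration.

First, remove surface material with DNase followed by proteinase K, as in any such assay. Second, quantify the fragment against a genomic reference, so that differences in cell recovery cancel. Third, divide each treated value by its matched vehicle control. Fourth, repeat with independent cultures and put an interval on each ratio. Finally, ask whether drugs that act differently point to the same route.

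Here they do. Cytochalasin D disrupts actin, and EIPA inhibits the sodium-proton exchange that supports macropinocytosis. Both lower internalized DNA, while the clathrin inhibitors do little. Neither drug is perfectly specific, so include the customary control cargoes, dextran for fluid uptake and transferrin to show that the clathrin drugs worked. Provided those behave and the decreases repeat, the lab should propose macropinocytosis as the main route.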